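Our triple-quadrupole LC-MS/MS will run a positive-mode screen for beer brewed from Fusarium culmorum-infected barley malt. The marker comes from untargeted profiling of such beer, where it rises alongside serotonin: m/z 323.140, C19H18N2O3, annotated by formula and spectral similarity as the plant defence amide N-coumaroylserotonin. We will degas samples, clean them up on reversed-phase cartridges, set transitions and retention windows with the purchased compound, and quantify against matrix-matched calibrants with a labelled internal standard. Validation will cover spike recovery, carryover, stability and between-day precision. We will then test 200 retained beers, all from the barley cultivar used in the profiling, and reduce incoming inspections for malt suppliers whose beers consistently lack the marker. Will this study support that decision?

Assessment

The decision rests on negative results, so we need to know how an infected lot could yield a beer that appears to lack the marker. Ion suppression and cartridge losses could lower the signal, but matrix-matched calibrants, the labelled standard and spike recovery address both. Cultivars can differ in their defence chemistry, but we are using the same one throughout. Decay in retained beers is possible, though the stability work should reveal it.

The identity of the marker is less secure. Protonated C19H18N2O3 fits m/z 323.140, but so does every isomer, and related amides can give similar spectra. Moving one oxygen from the coumaroyl ring to the indole half gives a cinnamoyl amide of an oxidised tryptamine with exactly the same formula. Barley makes such amides in defence. The rise alongside serotonin does not distinguish them, since infection stimulates tryptophan metabolism broadly.

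Suppose the annotation is close but wrong. Coumaroyl amides give a strong acyl fragment at m/z 147, whereas cinnamoyl amides give 131, and retention would probably differ too. A triple quadrupole watching only the purchased compound's transitions and window could then miss the real marker entirely. Every validation test would still pass, because each would measure the compound we added. The 200 beers would read as negative, and we would relax inspections even for suppliers with infected malt. Nothing in the plan requires the finished assay to detect the natural marker in a known positive.

As designed, the study would not support reducing inspections. The annotation may be right, but the doubt is substantial and cheap to resolve. We should first run the infected beer from the profiling alone and spiked with the standard, requiring co-elution and matching product-ion spectra, and rebuild the method around the natural peak if they differ. We should then confirm that the finished assay separates beers from independently verified infected and sound malts, at the infection level we need to catch. Until both checks pass, inspections stay as they are.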